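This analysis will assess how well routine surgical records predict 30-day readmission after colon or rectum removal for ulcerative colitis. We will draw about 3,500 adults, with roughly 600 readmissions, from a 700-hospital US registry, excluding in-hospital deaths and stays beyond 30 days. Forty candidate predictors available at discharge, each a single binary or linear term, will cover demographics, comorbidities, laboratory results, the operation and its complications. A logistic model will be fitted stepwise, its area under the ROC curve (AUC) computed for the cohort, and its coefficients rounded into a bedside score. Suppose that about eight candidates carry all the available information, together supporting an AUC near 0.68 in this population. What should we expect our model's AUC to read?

Let's follow the signal from the records to the AUC. We first lose in-hospital deaths and very long stays, and perhaps some readmissions to other hospitals. That shapes the population and outcome, but our 0.68 already describes this population, so we subtract nothing.

Next comes selection, where weak real predictors can be left behind and noise can enter. With 32 uninformative candidates, we expect one or two to get in at p < 0.05, or about five using AIC. We then score the same patients we fitted, so that noise counts as discrimination. Could it inflate the result much? With 600 readmissions and 2,900 other patients, an AUC of 0.68 corresponds to a model chi-square of roughly 220. Fitting and selection add roughly 15 to 25, which is worth only about 0.01 of AUC. Any real predictors we drop will be those contributing least.

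Finally, rounding coefficients into points discards a little information, usually under 0.01, and only affects the score's AUC.

So we should expect about 0.69, with sampling variation of roughly 0.025 either way, and about 0.67 to 0.68 in new, similar patients. The reading will fairly reflect the modest information in these records, and bootstrapping the whole stepwise procedure will estimate the small optimism.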